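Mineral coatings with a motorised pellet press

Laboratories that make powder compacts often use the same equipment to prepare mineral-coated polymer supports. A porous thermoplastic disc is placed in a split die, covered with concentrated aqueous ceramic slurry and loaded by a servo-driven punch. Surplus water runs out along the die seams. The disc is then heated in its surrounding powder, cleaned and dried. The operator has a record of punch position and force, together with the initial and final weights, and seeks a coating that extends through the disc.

The customary way to run a pellet press is to creep up to the set load, but here that leaves the pores poorly filled. At 1–5 mm/min the stroke lasts on the order of minutes, which is thought to let so much water through the seams that the slurry stops flowing. This can happen even when the openings are more than ten times the particle size. A wet die and a correct force reading are thus no proof of infiltration.

The punch should instead travel under displacement control at about 100–200 mm/min until it reaches a force chosen below the disc's yield load. Any automatic slowing on contact should be switched off. Overshoot is assessed on a spare disc and corrected by triggering the stop earlier. Still higher speeds are unlikely to add coating.

This range has only preliminary support, and it may shift with seam clearance, pore size and slurry. To establish it for a given die, hold force and heating constant, vary punch speed, and calculate the coating fraction as (final mass − initial mass)/final mass. Work on the plateau, and verify penetration by sectioning.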